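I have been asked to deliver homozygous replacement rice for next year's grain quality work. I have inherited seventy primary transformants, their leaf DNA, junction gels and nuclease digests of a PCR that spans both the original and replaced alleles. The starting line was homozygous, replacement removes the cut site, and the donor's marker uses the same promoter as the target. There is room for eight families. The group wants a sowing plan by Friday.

The delivery date depends on choosing parents that will transmit a replacement. My first impulse is to take half-cut plants with correct junctions, since they look heterozygous. But that shared promoter lets the donor recombine with itself or another copy and carry a perfect junction to a random location. A template-switching control would miss this because the DNA really exists. Ectopic targeting, or leaf sectors that miss the germline, could fool me too.

I should start with plants whose amplicons do not cut at all. Losing both sites probably means strong, early cutting, which gives replacement its best chance. One allele may be replaced and the other mutated by end joining.

First I will map the primers against the whole transferred DNA, marker included. Then I will confirm that the starting-line control digested completely and score cut signal over total signal as roughly 0, 50, 75 or 100%. I will list every junction size and keep the oversized ones. They could be donor inserted into donor, but they could also be true targeting with end joining on that side.

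My eight places go first to resistant plants with any junction. Half-cut plants fill the gaps, and mostly or fully cut plants come last.

I will self each and sow twelve offspring, making 96 seedlings. For a nonchimeric heterozygote, the chance of at least one replacement homozygote is 1 − 0.75^12, or 97%. Suspected chimeras need more.

I want offspring that are negative in an original-allele PCR, retain the junction, and show only the donor-derived spanning product by size or sequencing. A junction segregating independently of the target is elsewhere. Before bulking seed, I will check both ends by blotting and long-range PCR, since one correct junction says nothing about the other.

I cannot promise eight lines. The evidence for this ranking is thin, and end joining alone can destroy both sites. I will confirm the date after genotyping.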